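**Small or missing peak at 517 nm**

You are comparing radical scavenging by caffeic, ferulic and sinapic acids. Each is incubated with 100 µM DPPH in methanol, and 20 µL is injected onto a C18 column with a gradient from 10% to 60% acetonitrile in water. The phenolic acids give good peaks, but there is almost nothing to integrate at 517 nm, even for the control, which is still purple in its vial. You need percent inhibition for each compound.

The telling detail is 100 µM DPPH entering an eluent that is 90% water. Such gradients reduce the radical to DPPH-H during separation and can erase its peak even at 1 mM, so remaking the same solution will not help. Inject DPPH alone at 0.5–3 mM, keeping your gradient and injection volume. Plot the radical area (517 nm) divided by the DPPH-H area (330 nm) against concentration, and work above where this ratio levels off. Try 2.5 mM, with the antioxidants scaled up, but confirm it, since that figure rests on one column.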